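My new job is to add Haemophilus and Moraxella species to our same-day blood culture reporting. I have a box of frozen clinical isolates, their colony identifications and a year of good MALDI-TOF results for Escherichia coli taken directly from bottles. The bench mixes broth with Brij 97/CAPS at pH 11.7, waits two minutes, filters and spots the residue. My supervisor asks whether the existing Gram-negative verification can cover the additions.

A direct spectrum comes only from material that stays on the filter. If the buffer bursts a bacterium, its proteins can drain away before I add formic acid. That is the reported reason Neisseria meningitidis often fails while E. coli does well. Even thick-walled Cutibacterium acnes can fail completely, so I cannot extend a verification by Gram category. Haemophilus haemolyticus may also perform poorly, for unknown reasons. The evidence is sparse and other laboratories' experience is mixed, so I need my own check.

I will confirm that each species identifies from colonies, then seed it into bottles containing blood and process it beside E. coli. For any repeated failure, I will halve a blood-free suspension, give one half buffer and the other saline for two minutes, and filter both. Alongside the spectra, I want this ratio:

Relative recovery = cells retained after buffer / cells retained after saline.

I will count by microscope, since dead but intact cells still identify. If only the buffer half fails, that species stays on colony identification until I validate gentler chemistry.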